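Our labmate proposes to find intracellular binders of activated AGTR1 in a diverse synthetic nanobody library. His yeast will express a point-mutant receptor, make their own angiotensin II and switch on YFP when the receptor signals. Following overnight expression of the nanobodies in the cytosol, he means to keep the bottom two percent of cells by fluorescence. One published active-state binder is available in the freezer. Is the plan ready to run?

The gate needs changing, because it would discard a known class of the binders he wants. A family of cytosolic active-state nanobodies makes this kind of strain about two to ten times brighter, sometimes more, when agonist is present. Unstimulated cells stay at baseline. Occupying the G protein site therefore does not guarantee a weaker reporter, perhaps because the nanobodies also escort more receptor to the surface. Simply reversing the gate is unsafe too, since an active-state nanobody against adenosine A2A blocks signaling completely.

He should thaw the published binder and run it beside an irrelevant nanobody, in separate cultures of the screening strain. Comparing YFP per cell density with no, intermediate and maximal agonist will show which way that binder moves the signal and which condition separates it best. It will not tell him how unrelated library members behave.

Since his library is diverse, he should collect bright and dim tails into separate tubes, with a bright gate that admits twofold increases. He should then retest clones from both, dropping dim ones that lack receptor or reporter.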